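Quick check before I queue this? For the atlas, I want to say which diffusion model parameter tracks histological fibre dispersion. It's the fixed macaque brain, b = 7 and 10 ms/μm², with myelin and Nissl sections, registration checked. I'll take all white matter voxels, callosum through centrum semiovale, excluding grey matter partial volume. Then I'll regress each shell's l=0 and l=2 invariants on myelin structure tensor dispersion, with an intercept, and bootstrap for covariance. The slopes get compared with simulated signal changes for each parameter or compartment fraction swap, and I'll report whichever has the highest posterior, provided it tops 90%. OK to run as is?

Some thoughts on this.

The aim is to identify the parameter that reflects fibre dispersion, but the regression measures how the signal differs between places with different dispersion. Registration has been checked and grey matter excluded, so neither is a leading worry. The high b values suit the low diffusivity of fixed tissue. Sections capture only in-plane orientation, which blurs the predictor but should mainly weaken the slopes.

Matching those slopes to one simulated change assumes that everything else stays constant, on average, as dispersion rises. That is doubtful from callosum to centrum semiovale. Much of the dispersion range lies between those regions, which can also differ in axon packing, calibre, glial content and fixation. An intercept removes none of that covariation.

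The invariants show why this matters. Pure dispersion lowers l=2 while leaving l=0, the spherical mean, unchanged. At these b values, l=0 is sensitive to the restricted water fraction, so even a modest regional difference in composition would give it a slope that dispersion cannot explain. A fraction swap that moves both invariants could then win, even if the model's dispersion parameter is entirely correct. The 90% threshold offers little protection, because the posterior only ranks the candidates offered, and bootstrapping many neighbouring voxels can make the least bad one look decisive.

There is thus a substantial risk of a confident but wrong label, and the job should not run as is. Estimate the dispersion slopes with anatomical region, myelin staining and Nissl density as covariates. Then name a winner only if its simulated pattern actually fits the adjusted slopes, including an l=0 slope near zero for dispersion. If a clear l=0 slope persists, the result is best reported as a mixture of tissue changes accompanying dispersion.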